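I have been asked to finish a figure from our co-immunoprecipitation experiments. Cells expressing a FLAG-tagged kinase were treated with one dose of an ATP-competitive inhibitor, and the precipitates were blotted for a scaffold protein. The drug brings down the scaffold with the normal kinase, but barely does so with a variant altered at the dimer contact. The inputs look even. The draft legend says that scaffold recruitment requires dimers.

That legend assumes the variant still takes up the inhibitor. Altering a dimer contact can loosen binding at the ATP pocket, which could also fade my band despite even inputs. I will first measure this compound's affinity for both purified kinases. If the variant binds more weakly, the blot is confounded, and I will repeat it at higher doses while checking occupancy in cells. The legend is supported only if the scaffold stays away when the variant is comparably occupied and demonstrably fails to dimerize. Until then, I will call the requirement unresolved.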